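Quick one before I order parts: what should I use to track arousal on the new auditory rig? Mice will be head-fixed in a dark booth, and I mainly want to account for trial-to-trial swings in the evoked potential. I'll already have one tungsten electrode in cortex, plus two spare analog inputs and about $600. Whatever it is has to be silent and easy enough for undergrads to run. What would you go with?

I'd go with an infrared camera on the pupil and face. It's silent, easy to run, and gives you both arousal and movement, each of which affects auditory responses.

- Get a fanless monochrome USB camera with a strobe output and no IR-blocking filter (about $300), and run it at 30 frames per second with fixed exposure.
- Add a 25 to 35 mm lens that focuses close enough, an 850 nm illuminator and a mount (about $200).
- Include a dim, steady visible LED, because in full darkness the pupil dilates too far to track arousal well. Set it for a mid-sized pupil and keep it fixed.
- Record the strobe on one analog input for synchronization, and a cheap piezo under the platform on the other for body movement.

Facemap is free and extracts pupil size and facial motion. Use the second before each sound, and include a quadratic pupil term, since auditory responses often peak at intermediate arousal.

Also add prestimulus voltage and low-frequency power (as a fraction of 1 to 50 Hz) from your tungsten electrode. They catch fast changes that the pupil misses, and they're the best option if you'd rather skip video. Waking states differ well above delta, but the best band for auditory cortex is uncertain, so start at 1 Hz and cross-validate upper limits from 5 to 40 Hz. If the booth must stay fully dark, pair these measures with facial motion.

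Power the LEDs from a linear DC supply or battery, since switching drivers can whine at frequencies mice hear.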